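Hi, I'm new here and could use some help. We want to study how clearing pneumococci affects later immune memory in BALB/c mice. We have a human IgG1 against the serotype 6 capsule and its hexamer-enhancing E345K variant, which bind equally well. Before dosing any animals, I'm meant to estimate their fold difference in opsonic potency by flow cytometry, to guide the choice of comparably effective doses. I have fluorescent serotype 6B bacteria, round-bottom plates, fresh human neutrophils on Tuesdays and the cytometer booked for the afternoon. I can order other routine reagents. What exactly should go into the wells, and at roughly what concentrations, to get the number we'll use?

The required quantity is the ratio of antibody concentrations giving equal uptake, under conditions relevant to a mouse. Since capsule binding is equal, any difference must arise through the Fc. E345K promotes hexamer formation on the bacterial surface, which improves C1q recruitment and C3 deposition. Wells containing only bacteria, antibody and neutrophils would mainly measure Fc receptor uptake and could make the antibodies look alike, so active complement is essential.

The source of that complement could change the answer. Human serum is the natural partner for human neutrophils, but it usually contains antipneumococcal antibodies. Depleting them would lower the background without making the ratio transferable, because human IgG1 need not gain equally from hexamerization with human and mouse complement. Rabbit complement has the same limitation. Naive BALB/c serum supplies the relevant cascade, although it is labile and must be collected and stored to preserve activity.

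Human neutrophils are a smaller mismatch. They recognize both human IgG1 and mouse iC3b, and the step that the mutation chiefly affects occurs on the bacterium. They cannot reproduce liver and spleen clearance, which limits precision but does not justify replacing them. Surface-attached bacteria will contribute fluorescence, but attachment also reflects opsonization.

A single concentration could put both antibodies on a plateau, so full curves are needed. Ten bacteria per neutrophil should give a usable range, and 15 minutes of opsonization followed by 30 minutes of uptake, shaking at 37°C, fits the afternoon.

Per 50 µL, use 750,000 bacteria, 10% complement-preserved BALB/c serum and antibody in threefold steps from 0.003 to 20 µg/mL, in RPMI with 0.05% albumin. Opsonize, add 75,000 neutrophils, incubate and fix. Thaw serum once on ice, and include antibody-free and heat-inactivated-serum controls. Report the wild-type/E345K EC50 ratio for fluorescent neutrophils. This is very likely more relevant than a human-serum ratio, but remains an approximate dosing guide.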